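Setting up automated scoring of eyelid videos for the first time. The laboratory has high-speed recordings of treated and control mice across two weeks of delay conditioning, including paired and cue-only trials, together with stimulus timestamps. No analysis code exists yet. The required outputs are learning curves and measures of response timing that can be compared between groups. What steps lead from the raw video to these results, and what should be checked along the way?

Convert each video to a calibrated eyelid trace, then score the traces. Python with OpenCV or MATLAB is sufficient. Develop on a few sessions, blind to treatment, and freeze the settings before running everything.

1. Align frames to stimulus timestamps. Check for dropped frames and confirm that reflex blinks start roughly 10 to 20 ms after the air arrives, allowing for tubing delay.
2. Draw a region around the eye, threshold it to separate eye from fur, and count eye pixels per frame. If lighting or head position varies, track the lids with DeepLabCut or SLEAP instead.
3. Scale each session from 0 for open to 1 for closed, using full puff-evoked blinks. Smooth over about 10 to 15 ms with a zero-phase filter.
4. Exclude trials with a moving or partly closed lid in the 200 ms before the cue, and compare exclusion rates between groups.
5. Score a conditioned response when closure rises at least 0.1 above baseline between about 50 ms after cue onset and puff arrival. Flag earlier movements as startles. Run the same rule on cue-free stretches to estimate false positives.
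6. Plot response percentage per mouse per day, alongside mean closure at puff time across all valid trials, which needs no threshold.
7. Measure amplitude, onset, peak time and their spread. Take peaks from cue-only trials, searching a few hundred milliseconds beyond the usual puff time, and pool days to get about 20 responses per mouse. Estimate onset relative to each response's own peak, because fixed thresholds make small responses look late.
8. Compare groups using mixed models with treatment, day and their interaction, and mouse and day within mouse as random effects. Use a logistic model for response counts. If one group learns less, include each trial's amplitude in the onset and peak models. Small random movements pass the 0.1 criterion and form more of a poor learner's responses, mimicking a timing deficit.

Validate against about 200 hand-scored trials spanning both groups and all stages, and inspect a heat map of each session's traces. Plot amplitude against latency to spot scattered small events and confirm that the groups overlap in size. Recheck any difference in timing or spread with a stricter threshold and at matched performance. Report unadjusted timing too, since adjustment can hide a real effect on both size and timing.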